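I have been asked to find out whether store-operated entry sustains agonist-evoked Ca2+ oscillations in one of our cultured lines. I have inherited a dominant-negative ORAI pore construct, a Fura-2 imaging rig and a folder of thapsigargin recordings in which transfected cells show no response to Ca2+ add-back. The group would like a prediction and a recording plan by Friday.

My first instinct is to predict that spiking will stop. But those recordings only put entry below Fura-2's detection limit, and a smaller trickle may refill stores enough to support spikes. The outcome depends on the construct and the cells. ORAI1-E106Q can leave HEK293 cells oscillating, yet largely silences HSG salivary cells. What I need most is a true zero-entry reference in the oscillation assay itself.

1. I will titrate the agonist until most controls oscillate, then record control, mutant and zero-entry cells side by side in 2 mM Ca2+. Gd3+ or an ORAI triple knockout will provide the zero. Any mutants I compare must have similar expression.
2. I will apply 5 µM Gd3+ to the mutant cells. If their remaining spikes stop, residual entry was probably sustaining them. Triple knockouts should show no further inhibition.
3. I will finish with thapsigargin, so I can relate each cell's spiking to its maximal entry.
4. I will score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) or nonresponding (one spike at most). I need fractions per coverslip and frequency among oscillators, because reduced entry can turn plateaus into oscillations and raise the oscillating fraction.
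5. If spiking runs down, I will repeat in 1 mM Gd3+, which blocks extrusion as well as entry. Restored oscillations would indicate that release and reuptake still work.

Continued spiking alone would show neither a failed construct nor independence from ORAI. It would not establish normal signaling either, so I would measure NFAT translocation separately.

The trickle is inferred, and the evidence for persistence with mutants covers only about 15 minutes of carbachol stimulation in HEK293 cells. On Friday I will say that inhibition may be partial, and that these controls will decide it for our line.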